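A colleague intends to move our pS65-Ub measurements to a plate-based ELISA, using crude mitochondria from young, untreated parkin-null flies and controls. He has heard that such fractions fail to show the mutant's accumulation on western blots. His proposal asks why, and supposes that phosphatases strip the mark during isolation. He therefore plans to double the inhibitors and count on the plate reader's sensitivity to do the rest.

He is right about the failure. The mutants accumulate a great deal of pS65-Ub, which a blot of whole lysate shows easily, yet crude fractions look much like those of wild type. Mass spectrometry of fractions misses the rise too, so a change of detector gives little reason for confidence.

His account of the cause is only a candidate. The mark could be removed during isolation. It is also plausible that the mitochondria carrying it never reach his tube, since in flight muscle it is found on disrupted, often huge organelles that might sediment unusually. Extra inhibitor would do nothing about that, so he cannot count on it as a cure.

I recommend this order of work:

1. Collect one batch each of untreated mutants and controls, and halve them. Enrich one half by his modified protocol.
2. Lyse the remainder directly, at 5–20 flies per 180 µL of cold RIPA (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS) with protease and phosphatase inhibitors. Lyse Pink1 nulls too, as a specificity control.
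3. Give the tubes three 10-second pulses with 1.4 mm ceramic beads, chilling between pulses, followed by 10 minutes on ice.
4. Clear for 5 minutes at 21,000 × g, and clear the supernatant again for 10 minutes.
5. Blot 30 µg of each lysate and fraction together, at one exposure. This is the deciding step, as the fractions are usable only if the gap between mutant and control survives in them.
6. Dilute the lysates to a detergent level the ELISA tolerates, and check that the plate reproduces the difference on the blot, with Pink1 nulls defining background.

He should develop the ELISA on whole lysate and keep fractions out of the assay unless they pass step 5.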